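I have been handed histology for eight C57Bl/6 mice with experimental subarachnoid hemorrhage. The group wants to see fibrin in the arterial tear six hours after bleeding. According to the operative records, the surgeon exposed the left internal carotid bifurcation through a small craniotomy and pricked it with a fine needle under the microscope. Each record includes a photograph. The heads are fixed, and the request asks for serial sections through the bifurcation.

Before trimming, I need to know what decided the position of the hole. When a filament is pushed up from the neck in this strain, nobody sees where it leaves the vessel. It usually appears to exit the proximal intracranial carotid, probably because it fails to follow the sharp bend just inside the skull. With that procedure I would have to collect the artery all the way from the carotid canal.

These mice were punctured from outside, with the bifurcation in view. Nothing traveled along the lumen or had to negotiate the bend, so I have no reason to expect a tear near the canal. The requested block is the right one.

I will match each specimen to its photograph, free the brain gently so that the clot stays attached, and take the left bifurcation with a short length of each limb. Then I will cut serial sections, identify the breach with intact wall on either side, and stain the neighboring sections for fibrin.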